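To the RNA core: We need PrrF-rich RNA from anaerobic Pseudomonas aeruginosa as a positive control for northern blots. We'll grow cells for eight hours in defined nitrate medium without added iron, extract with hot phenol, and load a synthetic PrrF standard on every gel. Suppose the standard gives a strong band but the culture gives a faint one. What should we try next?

The probe would be most people's suspect, but a strong standard would clear it. Look instead at asking cells to make something while denying them a nutrient that runs their metabolism. Cells in that position may shut down without ever responding. Yours need abundant iron to respire nitrate, which is probably why such cultures can yield little PrrF. Stricter depletion or pre-starvation would probably just cost you another preparation.

Under these conditions, omission can bring growth almost to a standstill with PrrF and pvdS barely induced, so even sparse, iron-depleted cells may be a poor positive control. Both transcripts can rise strongly, with growth continuing, when the Fe(II)-binding protein calprotectin is added to replete medium.

Try 10 µM calprotectin with 5 µM Fe(II), 10 mM nitrate and 1 mM calcium. Start replete cells at OD600 0.05 and harvest after eight hours at 37°C. Not every lab sees this difference, so verify growth and a stronger PrrF band than in a buffer-only culture before preparing your stock.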